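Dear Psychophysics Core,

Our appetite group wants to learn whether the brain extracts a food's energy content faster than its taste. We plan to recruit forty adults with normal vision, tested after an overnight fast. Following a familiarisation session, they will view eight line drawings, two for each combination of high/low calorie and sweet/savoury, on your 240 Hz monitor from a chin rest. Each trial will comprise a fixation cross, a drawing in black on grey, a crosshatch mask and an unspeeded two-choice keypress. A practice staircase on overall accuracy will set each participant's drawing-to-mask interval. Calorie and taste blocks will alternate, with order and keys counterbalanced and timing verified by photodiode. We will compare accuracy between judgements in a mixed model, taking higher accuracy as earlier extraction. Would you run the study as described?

Your inference depends on what the mask actually interrupts, so I will start there. A crosshatch limits the visual evidence available from a drawing, but it does not stop someone thinking about whatever they have recognised. With an unspeeded response, a participant who glimpses a cake can retrieve its taste and energy content at leisure. One attribute could become available much later than the other and still be reported just as accurately.

Familiarisation also does more than make people comfortable. With only eight drawings, it teaches them a small set of shapes and the answers attached to each. A surviving curve or corner may then identify an item. Accuracy will depend on which drawings get confused: mistaking cake for pizza preserves the calorie answer but spoils the taste answer, whereas mistaking cake for an apple does the reverse. Crossing the categories balances the labels, but two drawings per combination cannot be expected to balance these resemblances.

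The crosshatch could add to this, since it is itself made of lines and may conceal straight, textured foods better than rounded ones. If those features happen to follow either category, you would get a consistent accuracy difference in all forty participants with no difference in extraction time.

Other concerns seem weaker to me. Fasting may favour attention to energy, but that simply defines the state you are studying. The staircase sets one interval for both judgements, so it does not erase their difference. The photodiode and counterbalancing cover display timing, order and keys.

I would not run it as described, because I am confident that visual confusability could masquerade as earlier extraction. I would make two changes. First, use a large set of unrehearsed food images, matched across categories for visual features and ease of classification. Second, replace masked, unspeeded accuracy with clearly visible images and a response signal at varied delays, comparing when each judgement rises above chance while allowing for its final accuracy.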